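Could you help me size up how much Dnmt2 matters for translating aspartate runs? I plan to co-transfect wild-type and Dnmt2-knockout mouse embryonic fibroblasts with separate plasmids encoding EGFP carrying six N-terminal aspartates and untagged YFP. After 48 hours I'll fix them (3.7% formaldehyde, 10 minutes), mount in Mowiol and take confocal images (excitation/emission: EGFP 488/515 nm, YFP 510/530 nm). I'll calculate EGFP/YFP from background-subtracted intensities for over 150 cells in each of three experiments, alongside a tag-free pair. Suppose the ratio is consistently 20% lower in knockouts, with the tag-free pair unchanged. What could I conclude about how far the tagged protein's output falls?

If this experiment gave me the wrong number despite a clean control, I would look first at whether each channel measures only its intended protein. EGFP and YFP emit maximally at about 507 and 527 nm, with broadly overlapping spectra. Light at 488 nm excites YFP appreciably, and YFP emits at 515 nm, while EGFP can also be excited near 510 nm and emits at 530 nm. Background subtraction removes neither contribution.

A fall in tagged EGFP would therefore be cushioned twice: YFP props up the numerator, and the lost EGFP lowers the denominator. The tag-free pair cannot reveal this, because an unchanged mixture gives an unchanged ratio however badly the channels overlap.

To size that roughly, I'll assume equal signals in wild type, with each protein contributing 30% of its own signal to the other channel. If g is the fraction of EGFP remaining, the measured ratio is (g + 0.3)/(1 + 0.3g). A reading of 0.8 then means a true fall of about 34%. With 50% crossover, it means a fall of 50%. These coefficients are illustrative, but crossover would need to be just a few percent for 20% to be accurate, which is unlikely with this pair.

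I also wonder whether the tag changes protein or transcript stability. Any effect shared by both genotypes cancels, so that worries me less, although attributing the loss specifically to translation would require checking mRNA and turnover.

I would conclude that tagged output is lower in knockouts, probably by substantially more than 20%, but that these images alone cannot say how much. I would image EGFP-only and YFP-only cells at identical settings and unmix both channels before calculating ratios, or replace YFP with a well-separated reference such as mCherry.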